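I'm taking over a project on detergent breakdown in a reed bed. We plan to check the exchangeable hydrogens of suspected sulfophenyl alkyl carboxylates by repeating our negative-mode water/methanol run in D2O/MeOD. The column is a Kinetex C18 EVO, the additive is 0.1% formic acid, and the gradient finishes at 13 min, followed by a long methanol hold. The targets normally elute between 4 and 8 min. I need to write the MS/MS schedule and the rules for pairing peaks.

Detergent-related anions in deuterated eluent make me think about retention first. On this column, anionic surfactants with a polar head and a long apolar tail, normally eluting in the methanol hold, can appear up to about 10 min earlier in D2O/MeOD. The parent alkylbenzenesulfonates are among them.

My targets, though, elute at 4–8 min, well inside the gradient. Sulfophenyl alkyl carboxylates are polar at both ends and show no large shift. Peaks in a fast gradient typically move a few tenths of a minute at most, so the normal times are the right guide. These are my steps.

1. I'll run the extract in water/methanol and record the retention time, accurate m/z and fragments of each target.

2. I'll predict the labelled masses. Each target should have two exchangeable hydrogens, one on the sulfonic acid and one on the carboxylic acid. Forming the singly charged anion removes one deuterium and leaves one, so the ion should gain about 1.006 in m/z.

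3. I'll enter those predicted precursors in the inclusion list, each with a 0.4 min window centred on its normal retention time.

4. I'll equilibrate the system in D2O/MeOD and inject the extract with the same gradient, recording full scan alongside MS/MS.

5. I'll pair peaks within those windows, using the fragments and the order of the homologues to support each match. For a singly deprotonated ion, the molecule's exchangeable hydrogen count is the m/z increase divided by 1.006, plus one.

6. I'll inspect any missing match by hand, since a peak may sit just beyond the window's edge or have a different mass from the one I predicted.

Opening the windows by several minutes would only make neighbouring isomers harder to pair and spend MS/MS time needlessly. I'm writing the schedule from the normal retention times.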